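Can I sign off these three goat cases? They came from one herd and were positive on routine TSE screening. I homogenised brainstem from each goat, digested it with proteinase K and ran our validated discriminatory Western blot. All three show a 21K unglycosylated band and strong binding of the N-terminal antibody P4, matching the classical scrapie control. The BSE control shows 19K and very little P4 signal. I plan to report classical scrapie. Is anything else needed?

Yes, you can sign them off under your normal procedure.

A 21K band becomes a doubtful guide when you are reading the brain of a rodent inoculated with the isolate. The recipient helps shape the PrP pattern, so goat BSE can appear as 21K in some bank voles or ovine ARQ mice, and two mouse lines with the same PrP can disagree. In that setting, you would type each brain and ask whether transmission efficiency was lower in ovine VRQ mice than in both ARQ and bovine PrP mice.

Your homogenates came from the goats' own brainstems. No recipient has had a chance to alter the pattern, and this is the material your discriminatory test was validated for. Band position and P4 binding agree, and both controls behaved properly.

Report all three as classical scrapie by discriminatory Western blot, record the control results, and make the usual notification. Nothing you describe calls for a mouse panel. Keep the remaining tissue as your procedure requires, and refer any future sample with a low band or weak P4 binding for further typing.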